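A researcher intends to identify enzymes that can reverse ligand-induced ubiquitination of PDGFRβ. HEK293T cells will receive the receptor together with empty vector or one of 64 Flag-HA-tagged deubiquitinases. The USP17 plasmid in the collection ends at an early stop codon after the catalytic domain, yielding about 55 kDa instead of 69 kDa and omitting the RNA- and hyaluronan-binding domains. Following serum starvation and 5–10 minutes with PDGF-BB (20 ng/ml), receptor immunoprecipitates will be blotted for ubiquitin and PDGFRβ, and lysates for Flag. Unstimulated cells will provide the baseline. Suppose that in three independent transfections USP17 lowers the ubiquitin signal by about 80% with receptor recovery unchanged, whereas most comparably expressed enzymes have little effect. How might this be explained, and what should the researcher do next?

The most likely explanation is that USP17 removes ubiquitin from activated PDGFRβ, or from a protein that controls its ubiquitination. It is a strong hit, and the researcher should proceed to validation.

An 80% fall in three independent transfections is well beyond ordinary blot variation. Unchanged receptor recovery excludes loss of the receptor itself, and the inactivity of most comparably expressed enzymes argues against a general consequence of overexpressing a deubiquitinase.

Could the truncation have produced a misleading hit? The stop codon lies after the catalytic domain, so the machinery that binds and cleaves ubiquitin is intact. The missing regions bind RNA and hyaluronan, neither of which has an obvious role in acting on the receptor's cytoplasmic tail. To overturn the result, they would have to normally keep the enzyme away from the receptor or hold it inactive, and nothing here suggests that. A truncation would be more troubling for a negative result. Here it shows that those domains are unnecessary for the effect, and full-length USP17 will probably behave similarly.

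The next experiment should compare full-length USP17 with a catalytic cysteine mutant, checking receptor phosphorylation to confirm normal activation. Co-immunoprecipitation and treatment of isolated ubiquitinated receptor with purified enzyme would test direct action. Depleting USP17 in cells with endogenous PDGFRβ would then establish its normal contribution, followed by measurements of receptor internalisation, degradation and downstream signalling.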